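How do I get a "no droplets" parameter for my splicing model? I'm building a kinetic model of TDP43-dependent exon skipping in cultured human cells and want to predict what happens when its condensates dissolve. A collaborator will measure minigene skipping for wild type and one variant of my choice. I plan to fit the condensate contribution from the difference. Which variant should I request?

Ask for serine at the disordered region's phenylalanines only. That variant loses visible condensates but retains most splicing activity in cultured human cells, so expect a small fitted contribution from bulk condensation.

The tempting all-aromatic variant would inflate your parameter. Its minigene skipping collapses, at least partly because two tryptophans flanking the conserved helix aid splicing separately from making droplets. Your fit would credit their work to condensates.

Minigene defects can also overstate endogenous ones. Request phenylalanine-mutant and wild-type data from knockout cells at matched expression, including endogenous targets, and fit the two readouts separately.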